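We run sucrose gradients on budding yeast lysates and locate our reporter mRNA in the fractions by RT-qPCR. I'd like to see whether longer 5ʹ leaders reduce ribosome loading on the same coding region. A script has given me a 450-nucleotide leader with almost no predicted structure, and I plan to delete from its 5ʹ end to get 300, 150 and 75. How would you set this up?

Revise the leaders before pouring gradients. By avoiding pairs, your script may have enriched cytosine-rich motifs that inhibit initiation. The longest leader would hold the most and shift toward lighter fractions, just as if length were responsible. Your deletions also give each mRNA a different ribosome landing site.

1. Rerun the design with known repressive motifs and upstream start codons banned across the entire leader. Banning consecutive cytosines is an untested fallback.
2. Give every construct the same first 45 nucleotides and start context, and delete internally.
3. Favor varied short subsequences, and check pairing probabilities for each complete mRNA. Tally motifs and mildly stimulatory adenine-rich tracts at every length.
4. Add an independently designed 300-nucleotide leader to catch quirks, and a stable hairpin far from the cap to test scanning dependence.
5. Map transcript starts, then express each fraction as a share of total reporter mRNA.

Limited reporter evidence suggests about a twofold translation loss over such a range, which need not map exactly onto ribosome loading. If loading collapses, plateaus or rebounds, look for motifs in the added segment and rewrite it at the same length.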